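A band on a blot shows a pathogen protein clinging to a plant immune receptor. Cut out the receptor's recognition domain and the band can persist, because the remainder also supports the association. Judged by that blot, the domain responsible for recognition would seem to contribute little.

In nematodes, switching off just one type of neuron can leave odour learning intact, whereas switching off a wider group that includes it nearly ends learning. Its partners probably take up the slack. Neither test distinguishes an unimportant part from one with an understudy.

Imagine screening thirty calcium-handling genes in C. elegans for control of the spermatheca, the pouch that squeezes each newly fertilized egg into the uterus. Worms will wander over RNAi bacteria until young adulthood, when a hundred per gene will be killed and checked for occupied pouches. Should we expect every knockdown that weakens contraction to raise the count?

Here again one piece is removed and only the aftermath inspected, leaving room for something else to do the work. The vacant pouch resembles the persistent band, and the flexing body wall may assist as the remaining neurons probably do. Expect strong trapping to show, but some real regulators may pass as normal. How many is unknown.

A knockdown can leave occupancy unchanged and nevertheless fail most transits when the animal cannot move. Advance genes with high counts, then film the remainder before discarding them. Immobilize young adults on 5% agarose with 0.05 µm beads and follow at least five first ovulations per gene, for up to 30 minutes each, beside identically mounted controls.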